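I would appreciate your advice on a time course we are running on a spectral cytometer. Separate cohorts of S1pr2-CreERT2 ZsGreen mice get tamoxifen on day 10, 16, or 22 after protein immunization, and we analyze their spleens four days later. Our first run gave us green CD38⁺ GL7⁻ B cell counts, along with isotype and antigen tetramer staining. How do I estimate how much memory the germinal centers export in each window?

You will need a record of cell division in every cohort, including the latest. Activated B cells keep acquiring this label and entering memory directly, so around half of each count may have no germinal center (GC) history. Your extra stains cannot settle origin, since excluding unswitched cells sacrifices about half the true output and tetramers can favor GC-independent cells.

Add the Vav-tTA and Col1a1-tetO-H2B-mCherry alleles, which make mCherry halve with each division under doxycycline. Start doxycycline on day 7, 13, or 19, respectively, giving 2 mg intraperitoneally and then 1 g/L in drinking water with 5% sucrose for six days. Keep your tamoxifen and harvest dates.

After unmixing, place a threshold between each animal's mCherry-bright follicular cells and dim GC cells. Multiply its green memory count by the fraction of those cells below the threshold to estimate labeled GC output.

Extrafollicular proliferation can inflate that estimate, and other groups' findings are inconsistent. At each time point, confirm that bright memory is nearly all unswitched and that dim memory expresses more CD80 and PD-L2.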